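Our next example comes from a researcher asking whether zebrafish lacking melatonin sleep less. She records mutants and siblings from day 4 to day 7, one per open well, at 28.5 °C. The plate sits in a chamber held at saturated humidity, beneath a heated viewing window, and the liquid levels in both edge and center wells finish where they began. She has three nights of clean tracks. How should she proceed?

Leaving wells open is customary, and its weakness is evaporation. Salt builds up, then each refill dilutes it suddenly. When that happens over several days, you should seal with optical film, which these larvae tolerate, and reject wells containing bubbles.

But look at her chamber. The air is saturated and the levels never fell, so there was no water loss to concentrate anything. She has no reason to repeat this under film. She should total each fish's motionless stretches of a minute or longer and compare the genotypes night by night.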